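Dear student,

A genomicist naturally assumes that testing every open chromatin region together gives the best chance of finding transcription factors whose binding sites are disrupted by genetic variants. But a factor working in just one cell type gets swamped by irrelevant regions. It emerges when that cell type's regions are tested alone.

Tissue engineers can likewise be reassured by high viability in thawed cartilage spheres whose outer cells have died. The surface holds too few cells to move the total much, and it takes imaging to locate the loss. Both fields lose a sharp local event by blending it with its surroundings. Now consider your project.

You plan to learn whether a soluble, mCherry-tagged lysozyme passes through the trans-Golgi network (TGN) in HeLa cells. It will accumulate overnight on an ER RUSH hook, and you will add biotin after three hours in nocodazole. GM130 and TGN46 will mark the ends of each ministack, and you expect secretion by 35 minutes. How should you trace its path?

The tempting readout, the centre of the red spot, blends all the cargo in a stack. TGN lysozyme is your local event, and lysozyme just reaching the cis face corresponds to the irrelevant regions or the living core. Together they can produce a trans-Golgi plateau at 25–40 minutes, persuading you that the TGN is skipped even as it fills. Other groups' results are mixed, so find out whether your cargo behaves this way.

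You can separate your populations in time as well as space. Chase for at least an hour, until the ER has drained, and see whether cargo first matches the trans marker galactosyltransferase and then passes it. At the plateau, count immunogold in each cisterna and the TGN on electron micrographs of more than 15 stacks. Also put a site for furin, a mainly TGN enzyme, between lysozyme and its tag, and blot lysate and medium. Conclude passage if late overlap, TGN gold and cleaved secreted protein all point to it.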